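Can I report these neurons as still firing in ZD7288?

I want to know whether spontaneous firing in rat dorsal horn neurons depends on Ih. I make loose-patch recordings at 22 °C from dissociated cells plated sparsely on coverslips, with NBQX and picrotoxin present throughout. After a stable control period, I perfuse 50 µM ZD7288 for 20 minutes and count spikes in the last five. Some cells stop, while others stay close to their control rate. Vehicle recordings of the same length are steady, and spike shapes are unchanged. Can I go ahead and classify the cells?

Best answer: Yes, your comparison is reasonable as it stands.

The time to distrust a 20-minute application is when the neurons lie deep in a thick, cool slice. In adult spinal tissue of that kind, 10 µM ZD7288 can take 70–90 minutes to block Ih almost completely, probably in part because it penetrates slowly. An early spike count can then make a dependent cell look resistant.

Your cells are dissociated and sit directly in the flowing solution. The drug has no tissue to cross, and 20 minutes at 50 µM is an ordinary exposure for such a preparation. You have no reason to adopt a 90-minute schedule.

Divide each cell's rate during the final five minutes by its rate during the five minutes before ZD7288. Call it inhibited if the ratio is 0.20 or less, and report the rest as not inhibited, alongside your vehicle data. Present regular and irregular cells separately. Describe silencing as support for Ih dependence rather than proof, because ZD7288 can also act on other channels.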